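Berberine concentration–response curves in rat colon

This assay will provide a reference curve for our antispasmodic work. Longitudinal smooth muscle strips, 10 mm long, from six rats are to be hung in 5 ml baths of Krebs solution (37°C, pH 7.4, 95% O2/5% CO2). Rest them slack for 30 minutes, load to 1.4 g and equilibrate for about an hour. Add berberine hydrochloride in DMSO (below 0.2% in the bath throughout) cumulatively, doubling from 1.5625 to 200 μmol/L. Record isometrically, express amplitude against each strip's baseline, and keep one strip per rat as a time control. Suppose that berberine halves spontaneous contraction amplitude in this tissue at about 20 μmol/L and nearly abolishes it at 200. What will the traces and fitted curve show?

Colonic longitudinal muscle contracts rhythmically in warm, oxygenated Krebs solution as pacemaker activity drives calcium entry into the muscle cells. An isometric transducer records each contraction as a peak in force. In cumulative dosing, each addition is allowed to reach a steady effect before the next, so one strip supplies all eight concentrations. Expressing amplitude against its own baseline removes most of the variation due to strip size.

DMSO can itself relax smooth muscle, and an untreated time control would not reveal that. To distort this curve, however, it would have to cause substantial inhibition at less than 0.2%, or under 10 μl in the bath. Such effects generally need concentrations of roughly 1% or more. A change of a few percent at the final additions would barely move the midpoint and could not account for near abolition, so the solvent does not alter the expected result.

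The traces will show contractions shrinking stepwise as berberine accumulates. As rough estimates, amplitude will remain at 90% of baseline or more at 1.56 and 3.13 μmol/L, then fall to about 80% at 6.25, 65% at 12.5, 43% at 25, 25% at 50 and 10% at 100. At 200 μmol/L only small ripples will remain. The time controls should keep contracting near their starting amplitude, perhaps with modest drift.

Plotted against log concentration, the data will form a descending sigmoid running from about 100% to near zero. The range brackets the midpoint by about a log unit on each side, so the fit should be well constrained. Fit each rat separately and average the six log IC50 values. The reference curve should give an IC50 of about 20 μmol/L (pIC50 about 4.7), between the fourth and fifth additions, with almost complete maximal inhibition.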